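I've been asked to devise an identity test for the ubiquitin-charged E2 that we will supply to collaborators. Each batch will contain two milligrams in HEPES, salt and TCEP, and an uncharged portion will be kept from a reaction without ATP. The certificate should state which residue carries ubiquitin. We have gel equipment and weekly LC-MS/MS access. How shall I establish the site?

The obvious worry is a false database match, but the uncharged portion gives me a control for that.

More consequential is that any direct test sends a delicate feature through rough preparation. People tend to write such features off, forgetting that a detector may need only scraps of a plentiful starting material. Spiders stored for years in 95% ethanol at room temperature can still provide thousands of coding sequences from RNA. Dehydration probably slows the damage, and assembly works from pieces.

My scraps would be peptides still bearing diglycine on cysteine. If I assumed that they all hydrolyse, I'd settle for a DTT-sensitive gel band, which names no residue. Yet I have ample conjugate, and TCEP preserves thioesters in gel assays.

So I'll map it directly. An abundant thioester can survive boiling, SDS-PAGE and in-gel trypsin sufficiently for routine identification, as can a serine ester. First I'll confirm that in our hands, charging the E2 and its active-site serine mutant for 30 minutes at 37 °C and pH 7.5. I'll exclude thiols and iodoacetamide, digest overnight in 50 mM ammonium bicarbonate, and require fragments that localise 114.0429 Da. Heat and alkaline digestion may still remove much of it, so the certificate will report the site without inferring percentage charging from the signal.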